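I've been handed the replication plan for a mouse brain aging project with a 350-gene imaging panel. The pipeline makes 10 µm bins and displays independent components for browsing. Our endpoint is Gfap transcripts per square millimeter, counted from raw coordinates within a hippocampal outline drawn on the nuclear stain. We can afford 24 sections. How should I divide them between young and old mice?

Before allocating anything, I notice that a pattern-finding step is being fed very small parcels of data. With few counts in each, associations can vanish. Bins this size often yield components describing lone genes, probably for that reason. If we were comparing astrocyte signatures, I'd want about 40 µm, or we might just replicate fragments.

That splitting may well happen in the display. However, neither our transcript count nor our outline passes through the bins or components, so any width gives the same endpoint.

The pipeline can stay. Since the animal is the unit of replication, I'll request twelve mice per age, with one anatomically matched section each, balance ages across imaging runs, and compare one Gfap density per mouse.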